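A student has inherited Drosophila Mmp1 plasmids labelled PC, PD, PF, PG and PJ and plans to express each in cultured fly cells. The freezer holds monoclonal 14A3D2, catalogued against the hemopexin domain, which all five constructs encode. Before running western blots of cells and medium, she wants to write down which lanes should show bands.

A monoclonal binds one small patch of its immunogen. That patch can lie anywhere in the injected protein, including outside the catalogued domain. Having the hemopexin domain therefore guarantees nothing.

Isoform names, meanwhile, follow transcripts. Transcripts differing only in untranslated regions encode one protein, as PD, PF and PG do. Splicing can also leave different proteins with partly shared tails.

It follows that she should translate the inserts, group identical products, and align each against the whole immunogen. PF contains all of it, so PD, PF and PG should react. PC and PJ contain parts and need testing.

To separate failed binding from failed expression, she should tag each protein, placing PC's tag just upstream of its GPI-anchor signal. She then probes lysate and medium, beside empty-vector controls, with 14A3D2 and another species' anti-tag antibody in two colours.

This antibody recognizes PF and PC but misses PJ. The likely epitope thus lies in the roughly 30 residues beyond the hemopexin domain that PJ alone lacks. Confirmation requires deletion or peptide competition.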